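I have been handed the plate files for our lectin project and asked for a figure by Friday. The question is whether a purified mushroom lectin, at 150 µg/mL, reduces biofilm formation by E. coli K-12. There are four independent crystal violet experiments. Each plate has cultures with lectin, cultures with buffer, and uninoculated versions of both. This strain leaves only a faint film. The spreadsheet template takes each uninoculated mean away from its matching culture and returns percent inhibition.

A faint film with that much protein means dye retained by the lectin could rival my whole signal. The template assumes this background is equal with and without bacteria. It can be larger in sterile wells, so I could manufacture inhibition just by subtracting. How often this happens is unknown, and I need to check our plates.

First I will plot all four raw groups. Then I will blank both cultures against sterile buffer medium and test D, the lectin culture minus the buffer culture, across the four experiments. Separately, I will report the interference I, sterile lectin minus sterile buffer.

If sterile lectin wells clearly outstain lectin cultures, they cannot be the cultures' background, and clipping negatives to zero would only hide that. Lower readings would not prove additivity either.

Assuming cultures retain between none and all of I, the effect lies between D − I and D, apart from sampling error. If D is near zero, I will write "no detectable change in staining", after confirming that buffer cultures clearly exceed their blank. Anything ambiguous goes to microscopy.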